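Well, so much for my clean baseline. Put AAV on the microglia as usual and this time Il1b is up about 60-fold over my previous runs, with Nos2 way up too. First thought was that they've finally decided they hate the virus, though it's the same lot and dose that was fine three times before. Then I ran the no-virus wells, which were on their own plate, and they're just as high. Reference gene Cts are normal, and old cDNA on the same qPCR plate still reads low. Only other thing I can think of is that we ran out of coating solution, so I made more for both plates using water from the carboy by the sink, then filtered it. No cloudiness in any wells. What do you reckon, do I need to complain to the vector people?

No, the no-virus plate clears the vector. My bet is endotoxin from the carboy water, since the new coating went on both plates. Bacteria grow in standing water, and their LPS passes through a 0.22 µm filter, sticks to coated surfaces and strongly induces Il1b and Nos2 without clouding anything.

Discard that solution and any plates coated with it, and remake it with bottled, endotoxin-free water in disposable plastic. Replace the concentrated stock too if it met that water. Autoclaving won't reliably destroy LPS.

To confirm, keep a little back and plate one batch of cells on suspect and fresh coating, with 10 ng/mL LPS on fresh coating as a positive control. Measure Il1b and Nos2 after 6 to 24 hours. An LAL assay gives a same-day answer, but test the water itself, because polylysine can interfere.

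If cells on fresh coating are also high, swap in new medium, serum and growth factors, and test for mycoplasma, which also leaves wells clear. If everything comes back low, that particular prep was probably activated during isolation.

I'd exclude this run and start with new cells, because LPS exposure changes later responses even after the transcripts settle. Check whether any PBS or other culture reagents came from that carboy, too.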